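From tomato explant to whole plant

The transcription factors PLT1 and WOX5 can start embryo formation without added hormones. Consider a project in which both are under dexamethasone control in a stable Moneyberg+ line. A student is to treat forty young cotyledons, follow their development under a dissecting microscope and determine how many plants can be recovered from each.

Deliver the dexamethasone locally, in alginate beads. Mixing it into the medium at 10 µM produces crowds of arrested globular structures, while the smaller crop from beads can develop into plants.

Form beads from 10 µl drops of sterile 1.6% alginate in 1% calcium chloride. After more than an hour in liquid Murashige and Skoog medium, transfer them to the same medium containing 10 µM dexamethasone. Loading time is unsettled, so try two hours. Rest them on the cotyledons' upper faces, over hormone-free, inducer-free agar. Score only cotyledonary embryos, beginning around four weeks.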